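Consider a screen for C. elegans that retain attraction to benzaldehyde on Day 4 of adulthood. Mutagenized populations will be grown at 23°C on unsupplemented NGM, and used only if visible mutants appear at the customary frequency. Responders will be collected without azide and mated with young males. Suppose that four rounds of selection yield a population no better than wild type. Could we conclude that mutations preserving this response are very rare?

Weak mutagenesis is the obvious objection, but the requirement for visible mutants answers it.

A less obvious difficulty is that detection and inheritance are separated by a breeding step late in life. Wherever this is so, a variant can be present, be correctly picked out, and still vanish because its carrier leaves few descendants. Repeated rounds repeat the risk, and the final population does not reveal at which step the loss occurred.

In this case the carriers are hermaphrodites whose own sperm are mostly spent. A rare mutation persists only through whatever progeny the males can obtain from them. Unless that yield is known, failure to enrich will tend to make useful mutations seem rarer than they are. The conclusion is therefore not justified.

The plan also omits an aid to recovery. FUdR, which is often avoided for fear of permanent sterility, can increase the progeny of mated Day 4 hermaphrodites when given for just one day at the onset of adulthood. The effect rests on little evidence so far, and its cause is unknown.

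Before interpreting a negative screen, set up four wild-type groups: pulse with males, pulse alone, males alone, and neither. Use the viable brood sizes and the proportion of fertile animals to decide how many responders must be collected. Then run the screen with 25 µM FUdR from 48 to 72 hours after egg preparation, followed by seeded, drug-free plates. Select at 144 hours, mate with unmutagenized Day 1 males, and repeat the pulse on the F2 in every round.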